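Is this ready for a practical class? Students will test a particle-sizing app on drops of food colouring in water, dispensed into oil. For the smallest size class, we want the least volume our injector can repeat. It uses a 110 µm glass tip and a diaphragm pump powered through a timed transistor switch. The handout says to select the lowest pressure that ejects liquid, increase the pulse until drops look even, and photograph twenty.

Best answer: I'd change one instruction first. You are running an actuator just above the level at which it does anything, and restarting it for every event. Systems operated like that tend to hesitate for a variable time before responding. You can swamp the variation by running them longer, but then each event is bigger.

Your pump has to get moving and compress the air in the line before the water can overcome surface tension at the tip. That is probably why weak settings spit irregularly on short pulses. Students following the handout will reach even drops at roughly 45–50 nL or more, and report that as the instrument's limit. The app will never be tested on the smallest drops available.

On this sort of injector, the minimum comes from maximum pressure with a pulse of 10 ms or less. It is about 25 nL, or 363 µm across, compared with 457 µm for 50 nL. Have students start at full pressure and 10 ms, with no restrictor, and take off 1–2 ms at a time. At each duration they should size several drops by hand against a photographed scale. When shots go missing or the sizes spread abruptly, they should go back one step and make their twenty there. The figures rest on a single device, so run the revised sequence yourself before printing a target size.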